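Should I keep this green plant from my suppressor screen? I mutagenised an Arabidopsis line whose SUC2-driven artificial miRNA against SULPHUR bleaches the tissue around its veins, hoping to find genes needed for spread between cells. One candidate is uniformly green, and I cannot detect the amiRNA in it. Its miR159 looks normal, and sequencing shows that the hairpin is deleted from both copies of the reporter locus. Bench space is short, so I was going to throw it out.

Best answer: Yes, discard it. Low amiRNA deserves a second look when a plant still makes some, because a movement mutant can also accumulate less. You would then compare its receiving/producing tissue amiRNA ratio with the parent's. Likewise, lingering vein halos can hide poor local spread, since phloem delivery contributes to them, and that calls for an epidermal ATML1 reporter. Your plant, however, has lost the hairpin. It makes no amiRNA that could move, which fully explains its colour. Record it as a broken reporter and go on to the next candidate.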